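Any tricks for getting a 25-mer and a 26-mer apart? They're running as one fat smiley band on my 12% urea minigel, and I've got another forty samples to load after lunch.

Pour a 20% gel (19:1 acrylamide to bis, 7 M urea, 1× TBE) on the longest plates you can borrow, with the thinnest spacers. A 12% minigel is too short and porous to separate these reliably, whereas 20 cm usually does it. Pour two now so they set over lunch.

The smile is most likely uneven heating if it spans the gel, or salt, overloading or urea in the wells if each band curves. Pre-run for 30 minutes at constant power, aiming for plates at 45 to 50 °C, and clamp on an aluminium plate to spread the heat. Mix samples with at least an equal volume of formamide/EDTA, heat at 95 °C for three minutes, and load only 2 to 3 µL. Flush the wells with a syringe immediately before loading, and skip the outer lanes.

Let the bromophenol blue run off. Xylene cyanol runs at about 28 nucleotides on a 20% gel, so take it at least two thirds of the way down. If your label is fluorescent, keep that dye in a spare lane, since it can mask your bands.

If you're stuck with minigels, use 20% and run the xylene cyanol nearly to the bottom. Test a mixture of the two lengths before committing all forty. Quenched samples will keep at −20 °C until tomorrow.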